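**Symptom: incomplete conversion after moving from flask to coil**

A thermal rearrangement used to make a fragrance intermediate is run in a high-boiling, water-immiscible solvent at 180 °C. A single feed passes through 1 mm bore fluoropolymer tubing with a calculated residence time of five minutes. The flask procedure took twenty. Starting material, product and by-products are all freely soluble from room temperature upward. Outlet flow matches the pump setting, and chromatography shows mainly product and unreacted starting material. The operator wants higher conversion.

Keep the single feed and increase the residence time to about twenty minutes. Use t = πr²L/Q, where r is the inner radius, L the heated length and Q the flow. Either cut the flow to a quarter or make the heated coil four times as long. Verify the bath temperature, let about three reactor volumes pass, and analyse a fresh sample. Extend the time further if starting material remains and by-products stay low.

Hot, narrow tubing calls for a different approach when the reaction makes particles, as in ceria synthesis in benzyl alcohol and oleylamine. A lone feed clogs in that case, and it helps to introduce water and let it boil with the outlet open, apparently because the steam carries the reacting droplets through.

Here every component stays dissolved, so there is no solid to build up, and the full outlet flow agrees with that. Boiling water would only shorten the time in the hot zone and make it harder to control. Treat this as an ordinary case of insufficient reaction time.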